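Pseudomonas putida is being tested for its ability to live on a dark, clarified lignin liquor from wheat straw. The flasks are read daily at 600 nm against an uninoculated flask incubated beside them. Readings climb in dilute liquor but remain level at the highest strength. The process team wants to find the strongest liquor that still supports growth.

Subtract each sample's own supernatant reading, measuring both against water at equal dilution and path length.

A culture reads T + C, its turbidity plus its current color. The uninoculated flask reads B, so ordinary blanking gives T − (B − C). Lost color can therefore cancel growth. Centrifuging leaves C alone, and (T + C) − C recovers T.

Wild-type and tolerant Clostridium thermocellum can fade poplar hydrolysate enough to make ordinary readings negative. That observation may not extend to Pseudomonas, so compare B with C before interpreting level readings.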